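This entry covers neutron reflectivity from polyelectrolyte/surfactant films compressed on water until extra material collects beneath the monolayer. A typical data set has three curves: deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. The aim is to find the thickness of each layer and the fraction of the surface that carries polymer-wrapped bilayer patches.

The usual approach fits one structure to every curve, assuming that deuteration changes nothing. However, substantial patch coverage in two contrasts can be undetectable in the third. The mechanism and generality are unsettled, so test each system.

1. Simulate every contrast from zero to above the expected coverage to learn its sensitivity. Start deuterated surfactant on D2O without the bilayer or its underlying polymer, because that polymer supplies most of the patches' signal.
2. Share chain, headgroup and monolayer-bound polymer parameters, since one monolayer can describe all three films. Keep chains and headgroups equimolar.
3. Share the patch layers' thicknesses, but free both bilayer and underlying polymer fractions by contrast, allowing zero. Otherwise one curve may distort the bound polymer.
4. Compare with a fully shared fit, and retain the separation only for a clear improvement, since extra parameters usually help slightly.
5. Report zero as "no extended structures resolved". Repeat films and run ellipsometry on each isotopic composition, because film variability or misassigned polymer could contribute.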